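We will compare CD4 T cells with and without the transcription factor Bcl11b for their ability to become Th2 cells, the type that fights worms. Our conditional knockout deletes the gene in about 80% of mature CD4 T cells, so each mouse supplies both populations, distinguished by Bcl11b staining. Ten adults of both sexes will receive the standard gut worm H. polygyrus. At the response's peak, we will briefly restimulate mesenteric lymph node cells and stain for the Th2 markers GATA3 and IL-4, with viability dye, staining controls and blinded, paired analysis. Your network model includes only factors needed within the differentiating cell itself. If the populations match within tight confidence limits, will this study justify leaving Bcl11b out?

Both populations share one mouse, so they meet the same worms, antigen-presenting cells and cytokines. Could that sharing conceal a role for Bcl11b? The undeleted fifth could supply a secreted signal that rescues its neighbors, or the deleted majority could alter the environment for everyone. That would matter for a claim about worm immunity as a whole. Would it also matter for a claim about the individual cell? It would if it disabled my reference population. Suppose Bcl11b really is required internally. Then 80% of the CD4 cells make little IL-4, the very cytokine that helps activated neighbors raise GATA3 and commit to the Th2 fate. The remaining cells might never receive enough, and both groups would look alike. Now suppose Bcl11b is dispensable. Both groups respond normally and again look alike. Opposite truths can thus give the same paired difference, and what separates them is whether the undeleted cells reached a normal response, which nothing in this design establishes.

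My answer is a firm no, because equality alone cannot exclude an intrinsic role. I would compare Bcl11b-negative and wild-type cells in mixed bone marrow chimeras containing enough marked wild-type cells to restore the response, starting with half of the marrow. Equally infected control-only chimeras would show whether it had been restored. Only if deficient cells keep pace with normally responding neighbors would I leave Bcl11b out.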